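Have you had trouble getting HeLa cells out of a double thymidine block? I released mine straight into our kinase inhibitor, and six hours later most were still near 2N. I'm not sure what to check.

Either the release failed or your inhibitor blocks early S phase, as CDK2 or CDC7 inhibitors can. By six hours, HeLa should be approaching 4N. Release into DMSO and inhibitor side by side, checking DNA content at 0, 3, 6 and 9 hours.

- If both stall, suspect residual thymidine. Wash three times with warm medium and add 24 µM deoxycytidine.
- If washing doesn't help, suspect stressed cells. Start at 25% confluence, use 2 mM thymidine for 18 and 16 hours with a nine-hour gap, and test for mycoplasma.
- If only treated cells stall, it's the drug. Titrate it or, for a mitotic target, add it six hours after release.

A 20-minute EdU pulse before harvest will reveal slow replication that still looks like 2N.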